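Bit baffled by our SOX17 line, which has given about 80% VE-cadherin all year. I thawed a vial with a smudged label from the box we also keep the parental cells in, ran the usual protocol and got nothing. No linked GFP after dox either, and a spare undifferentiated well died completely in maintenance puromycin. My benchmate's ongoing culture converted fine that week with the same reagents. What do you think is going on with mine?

You almost certainly thawed the parental cells. They would give no GFP, no conversion and complete death in puromycin, and a smudged vial from a shared box makes that an easy mistake. Your benchmate's result clears the dox and media.

The only other explanation worth considering is silencing or loss of the construct, but that is usually partial and gradual. Losing both induction and resistance in every cell after one thaw would be unusual for a line that has behaved all year.

I would set this culture aside and restart:

- Thaw a clearly labeled SOX17 vial, ideally from an early freeze that has converted well. If your benchmate is growing the same line, a split from them is quicker.
- Let the cells recover for two or three days, with ROCK inhibitor for the first day, before restoring maintenance puromycin. Even resistant cells are fragile just after thawing.
- Give a spare well your usual dox dose and look for GFP at 24 to 48 hours, next to an uninduced well. If it turns green and the culture tolerates puromycin, run your normal protocol unchanged after a passage or two.

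If you want proof and have cells left, run a genomic PCR for the puromycin resistance gene or a vector-to-SOX17 junction, so that endogenous SOX17 can't confuse things. Include known SOX17 line DNA, parental DNA and a control locus to show that your sample amplifies. An absent cassette supports the mix-up, whereas a present one points to silencing, in which case go back to an earlier freeze. STR profiling won't help, since the two lines share a background. I'd only bother with the PCR if a clearly labeled vial also fails or other doubtful vials need identifying.

While you're at the freezer, compare the vial counts with the inventory, as being one parental vial short would all but settle it. Then move the parentals to their own box and use printed cryogenic labels for the next freeze.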